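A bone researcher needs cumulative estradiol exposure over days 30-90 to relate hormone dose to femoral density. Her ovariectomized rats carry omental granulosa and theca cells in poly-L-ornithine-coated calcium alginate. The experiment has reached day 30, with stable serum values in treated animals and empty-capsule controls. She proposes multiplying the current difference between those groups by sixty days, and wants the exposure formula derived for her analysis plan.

Measure estradiol weekly through day 90 and integrate it. Treated concentration T is background C plus graft contribution E, so E = T − C. Each sampling interval contributes (E₁ + E₂)/2 times its duration. Sum these contributions.

Multiplying by sixty assumes constant E. Yet estradiol can fall from about day 40-60 despite unchanged progesterone, suppressed gonadotropins and healthy capsules, so that shortcut could overstate exposure. Labs differ for unknown reasons, making your own measurements essential.

If estradiol alone declines, suspect the gel, possibly calcification, before luteinization. Strontium crosslinking may prevent this, on limited evidence.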